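A group can stand out on a measure simply by having more of something else that affects it. Disease genes, for example, look distinctive in maps of protein interactions. Much of that can come from the cellular jobs they happen to do, and comparing them with other genes doing those jobs usually narrows the gap.

Similarly, yeast mutants that add little volume before committing to division appear to be rushing the decision. Many wait the normal time for their birth size and just grow slowly. In both cases, the extra ingredient must be accounted for before the score is interpreted.

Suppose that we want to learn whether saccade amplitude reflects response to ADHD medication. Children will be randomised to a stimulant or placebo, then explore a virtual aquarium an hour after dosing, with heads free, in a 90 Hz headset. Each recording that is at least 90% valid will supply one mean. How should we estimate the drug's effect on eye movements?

The treatment could alter the quality of the measurement along with the thing measured, and the score would blend the two. Data loss is the counterpart of gene function and growth rate. If children on placebo move more, gaps may shorten or delete their long saccades, and the drug would seem to enlarge eye movements by steadying the headset. Randomisation cannot prevent this, because the imbalance arises after dosing.

Plan two fits, even if all recordings qualify and most are over 99% complete. Start with `amplitude ~ treatment + age + sex`, then add percent invalid samples as a continuous slope. Although consequences of treatment are usually left unadjusted, this one may transmit measurement error. Report both estimates and the slope with confidence intervals. Adjustment can also remove real benefit, so if the effect fades, say that it cannot be disentangled from improved tracking.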